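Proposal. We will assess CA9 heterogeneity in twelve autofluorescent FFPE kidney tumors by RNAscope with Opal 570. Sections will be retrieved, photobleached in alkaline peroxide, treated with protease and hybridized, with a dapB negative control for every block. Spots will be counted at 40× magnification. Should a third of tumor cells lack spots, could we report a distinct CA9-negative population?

Review. Nonspecific signal is the customary objection, and dapB on every block answers it.

I am more concerned that the workflow seems built around presumed fragility, with the bleach finished before any probe arrives. A readable trace often outlives conditions thought to destroy it. Spiders kept for years in strong ethanol at room temperature can still yield RNA sequences, probably because dehydration slows decay and fragments suffice.

Here, fully built amplification trees tolerate bleaching well enough to be counted. It is the precaution that impairs staining, probably because alkali attacks the transcripts before hybridization. Some or all of the proposed population could thus be false negatives.

Please reschedule the photobleach between AMP3 and the first HRP reagent, before any dye is deposited. Specify fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, 30 minutes on a white lightbox, and thorough rinsing. The evidence for this timing is thin, so any claim of absence also needs adjacent sections showing that PPIB positive control counts hold with bleaching.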